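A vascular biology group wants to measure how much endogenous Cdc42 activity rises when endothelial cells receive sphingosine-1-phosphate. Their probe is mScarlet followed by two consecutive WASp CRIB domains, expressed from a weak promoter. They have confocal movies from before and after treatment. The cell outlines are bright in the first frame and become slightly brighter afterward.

A quick reading would say that Cdc42 is already active and barely responds, but that outline may come from the probe itself. Back-to-back WASp CRIB domains can occupy the plasma membrane without stimulation, even at low expression.

Write the membrane signal as B + A, where A depends on active Cdc42 and B does not. The measured fold change is (B + A_after)/(B + A_before), which approaches one as B grows. These movies cannot separate the terms. Amplified lipid binding could produce B, although this is untested.

The remedy is therefore to change the architecture. Build CRIB–mScarlet–CRIB and dimericTomato–CRIB, which partly prevent prelocalization, plus a single-domain reference. The evidence is qualitative and comes from HeLa cells, so image each in resting endothelium beside free fluorescent protein and reject strong rims.

Keeping expression low, recruit the ITSN1 catalytic region to the membrane with rapamycin and image for five minutes. Calculate background-corrected cytosolic depletion as 100 × (1 − after/before). Expect roughly 30% from the dimer, twice the single-domain response. Exclude shape changes with a membrane marker and check Rac and Rho activators before repeating the treatment.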